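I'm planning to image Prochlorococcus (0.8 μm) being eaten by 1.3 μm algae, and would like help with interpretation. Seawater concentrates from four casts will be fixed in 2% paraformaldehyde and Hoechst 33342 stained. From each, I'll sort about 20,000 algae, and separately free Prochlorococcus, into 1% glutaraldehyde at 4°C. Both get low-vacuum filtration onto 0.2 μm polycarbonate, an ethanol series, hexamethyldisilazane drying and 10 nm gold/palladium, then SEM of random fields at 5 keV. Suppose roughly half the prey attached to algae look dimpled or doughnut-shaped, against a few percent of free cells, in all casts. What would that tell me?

Let's imagine we blamed feeding and were wrong. The obvious culprit would be preparation, since suction, ethanol and drying can all dent cells. But our free Prochlorococcus went through the same fixation, sorting, drying and coating. That puts background damage at a few percent, and we need roughly ten times more, in every cast.

What can't that control see? An attached cell dries against an alga, while a free one rests on polycarbonate, so a shrinking alga might tug on its passenger. However, both are crosslinked first, and hexamethyldisilazane reduces drying forces. We would expect tugging to produce gaps, tears or irregular flattening, so it is an unlikely source of central hollows in half the prey. Tilted views of the junctions would help confirm that. Alternatively, prey already weakened or emptied by the alga could collapse more readily during drying, but that still reflects a biological difference.

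So we have good evidence that prey are altered in association with the algae, most likely by feeding that removes or digests their contents while they remain partly exposed. The intact attached cells may be more recent captures. We can't assume that the exact doughnut shape exists in life, or derive a feeding rate from these snapshots.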